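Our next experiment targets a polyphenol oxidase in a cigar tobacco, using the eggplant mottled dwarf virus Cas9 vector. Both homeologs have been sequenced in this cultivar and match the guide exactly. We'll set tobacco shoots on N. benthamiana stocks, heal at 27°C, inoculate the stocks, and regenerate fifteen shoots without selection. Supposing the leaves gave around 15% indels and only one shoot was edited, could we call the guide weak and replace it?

Most people would first suspect a cultivar mismatch at the target, but your sequencing excludes that.

You would be judging one component by the output of a whole chain. A low yield can't be assigned to the cutting step when delivery and recovery also remove a share, and delivery can disappoint even when it follows the expected flow of sap.

Your supposed result is about what a good guide would give in this setup. Tobacco scions edit at roughly a third of the rootstock level, probably because less of their tissue becomes infected, though the supporting evidence is small. Regeneration then about halves the figure, apparently because uninfected cells are favoured. That predicts one edited shoot in fifteen, and you might discard a useful guide.

Test it with tobacco as the rootstock, keeping several leaves and axillary buds. Give the N. benthamiana scion seven days to heal before inoculating two leaves. Sequence both homeologs in young tobacco leaves a week after systemic infection appears. A good guide should approach half or more. Judge it on those reads, and plan for edited regenerants at about half that frequency.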